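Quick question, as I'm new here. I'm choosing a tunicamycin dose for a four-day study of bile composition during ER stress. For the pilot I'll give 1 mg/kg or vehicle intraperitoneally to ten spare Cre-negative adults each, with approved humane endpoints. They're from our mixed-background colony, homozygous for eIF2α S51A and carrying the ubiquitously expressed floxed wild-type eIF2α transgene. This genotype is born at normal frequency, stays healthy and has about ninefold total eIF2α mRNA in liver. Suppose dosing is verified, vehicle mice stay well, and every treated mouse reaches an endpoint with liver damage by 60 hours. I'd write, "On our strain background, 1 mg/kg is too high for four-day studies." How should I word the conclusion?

Ten of ten treated mice reaching endpoints, against none on vehicle, is far beyond chance, and 60 hours falls well short of the 96 needed. With dosing verified, I accept that these animals cannot tolerate the dose. What gives me pause is blaming the strain background, since 1 mg/kg is ordinarily a survivable challenge that causes transient fatty liver.

Cre-negative doesn't mean wild type here. Both endogenous alleles encode eIF2α that cannot be phosphorylated at serine 51, so all regulation at that site depends on the transgene. If the endogenous alleles contribute about one normal unit of mRNA, the transgene supplies roughly eight. Protein need not rise ninefold, and assembly into eIF2 is limited by the other subunits, but both the size and composition of the pool may be abnormal.

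Would that matter? Protection during ER stress requires PERK to phosphorylate enough eIF2, within hours, to inhibit the smaller pool of eIF2B and slow translation. Excess free alpha subunit could compete for the kinase, while complexes containing S51A cannot become inhibitors at all. The mutant share may be small, so I can't be sure the brake fails, but I can't assume it works normally. Normal birth frequency and health show that it suffices for everyday demand, which is far below what tunicamycin imposes.

A mixed background could also alter sensitivity, but every treated mouse carries both that background and the engineered genotype. The vehicle group rules out injection effects and spontaneous illness without separating those explanations. Lowering the dose for the whole colony could therefore mean calibrating the bile study to unusually vulnerable animals.

I'd write: "In Cre-negative, homozygous eIF2α S51A mice carrying the floxed wild-type transgene, 1 mg/kg brought all ten to humane endpoints with liver damage by 60 hours and is too high for four-day studies. This may reflect the engineered genotype and does not establish tolerance in wild-type mice of our background." I think genotype sensitivity is a substantial risk, though unproven. Set the study dose in the genotype you will actually use.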